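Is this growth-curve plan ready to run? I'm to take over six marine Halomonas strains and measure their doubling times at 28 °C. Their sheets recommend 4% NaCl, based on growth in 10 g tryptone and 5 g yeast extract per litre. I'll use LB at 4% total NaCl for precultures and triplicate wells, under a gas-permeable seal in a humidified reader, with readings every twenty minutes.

Evaporation is the usual objection to a run lasting days, but the seal and humidified chamber already address it.

What makes me pause is that I'm borrowing a recommended concentration, and such numbers can stop applying when the surrounding recipe changes. Halomonas moved from Marine Broth into LB often needs more NaCl, and failure at the old level is easily mistaken for a missing mineral.

For that to happen, though, the base medium has to change. The tryptone and yeast extract on these sheets are exactly the base of LB. The recommendation already describes my medium, wherever the strains were first isolated.

I'll go ahead at 4%, with no additional salt levels. That means 40 g total NaCl per litre, blanks of the same medium, and a starting OD600 of 0.05. I'll read to stationary phase, fit ln(OD600) against time over at least two hours of exponential growth, and divide ln 2 by the slope.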